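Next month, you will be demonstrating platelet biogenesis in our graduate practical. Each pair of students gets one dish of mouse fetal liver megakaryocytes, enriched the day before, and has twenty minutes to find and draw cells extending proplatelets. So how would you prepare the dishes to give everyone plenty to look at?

Most of you would reach for the bottle the cells grew in. But that contains serum, and in some of these cultures, perhaps not all, more mature cells put out proplatelets once the serum is gone.

So think of two stages. First, grow the cells for 72 or 96 hours in DMEM with serum and 50 ng/mL thrombopoietin. Then run your density gradient and give the enriched cells their last 24 hours serum-free.

Now, not every lab gets the same answer, which is why you'll rehearse. Take three separate preparations and plate each in both media, with equal cell density and thrombopoietin. Next day, count the cells with proplatelets, and count all the living megakaryocytes. Why both? Because if the round ones die, your percentage looks wonderful and your students have nothing extra to draw.

If the serum-free dishes are healthy and win on number as well as percentage, prepare the class dishes that way. If not, use the old bottle.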